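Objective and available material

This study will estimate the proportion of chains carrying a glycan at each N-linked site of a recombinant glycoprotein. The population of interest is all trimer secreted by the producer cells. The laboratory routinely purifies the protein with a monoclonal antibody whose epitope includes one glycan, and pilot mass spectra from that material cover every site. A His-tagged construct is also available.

Planned analysis

The primary estimate will come from tag-captured, size-selected trimer. Omitting sites near the epitope from the pilot data would be insufficient, because glycan-dependent capture can raise apparent occupancy elsewhere on the molecule by roughly 20 percentage points or more.

At least two independent harvests of the tagged construct will each be divided between nickel and antibody purification. Nickel eluates will undergo size exclusion to remove monomers and dimers. Native gels will verify size but will not be taken as proof of folding.

All samples will receive identical digestion and acquisition. Occupancy will equal G/(G + U), with G and U denoting glycosylated and unglycosylated peptide signals. Route differences will be assessed against production variability at each site, without averaging across sites.

Every reported value will carry its purification route. No fixed correction will be used, since supporting evidence is limited and the size and direction of bias may vary. Should tag purification fail, results will be reported for the antibody-bound fraction, noting that vacancy across secreted trimer may be substantially higher.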